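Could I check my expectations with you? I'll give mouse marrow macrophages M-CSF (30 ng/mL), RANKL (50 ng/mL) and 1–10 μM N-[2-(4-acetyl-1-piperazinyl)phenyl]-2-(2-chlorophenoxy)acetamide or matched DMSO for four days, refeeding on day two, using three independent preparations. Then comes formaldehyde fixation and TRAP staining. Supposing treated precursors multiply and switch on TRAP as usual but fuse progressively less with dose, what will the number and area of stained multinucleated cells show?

Let's start with what we score. The stain reports TRAP activity, while the requirement for three or more nuclei reports fusion. If the compound did nothing, we would see similar large, stained cells in every well. Under your supposition, treated wells will still stain strongly, but more of their nuclei will remain in single cells that we exclude from the count.

Could those unfused cells imitate the signal? Since they keep multiplying, they may crowd into stained clumps that resemble small osteoclasts. This would hide the effect only if we scored many clumps as cells, which is unlikely when we check for a shared outline around the nuclei. A nuclear counterstain makes that easier.

We should also ask whether less fusion could mean more objects, since thirty nuclei can make one giant cell or ten small ones. For that to reverse the trend, controls would need to have merged extensively into sheets while treated cells still readily reached three nuclei. At four days, cultures are usually still recruiting single cells, so I would expect at most a plateau or small bump at the lowest doses.

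We should therefore see fewer and smaller TRAP-positive multinucleated cells as the dose rises, with their total area falling most clearly. Stained mononuclear cells will accumulate, while total nuclei and the fraction within TRAP-positive cells stay near the DMSO values. Recording nuclei per cell alongside number and area will show the fusion defect directly.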